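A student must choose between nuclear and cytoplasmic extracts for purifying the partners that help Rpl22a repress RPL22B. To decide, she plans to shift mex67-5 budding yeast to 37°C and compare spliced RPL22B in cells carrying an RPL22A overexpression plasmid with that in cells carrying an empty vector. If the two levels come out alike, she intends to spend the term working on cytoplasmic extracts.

Her empty-vector cells will have their export blocked too.

1. Why does that matter? The block alone depletes spliced RPL22B, concealing repression, so similar levels could send her to the wrong extract.

2. What should she check? Findings vary among labs, so she should measure her own shifted control. If a severalfold drop would be detectable, her strain is suitable.

3. What if the control is barely detectable? Deleting RRP6 reveals repression again. She should try mex67-5 rrp6Δ, confirm a stronger signal, and harvest while spliced control RNA is abundant. If repression persists with retention confirmed, she should choose nuclear extracts.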